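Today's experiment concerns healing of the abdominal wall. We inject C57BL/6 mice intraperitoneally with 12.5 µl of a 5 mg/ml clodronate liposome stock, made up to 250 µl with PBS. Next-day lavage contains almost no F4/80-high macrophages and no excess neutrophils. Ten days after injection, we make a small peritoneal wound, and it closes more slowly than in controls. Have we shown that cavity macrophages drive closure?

We have not, because a quiet cavity tells us nothing about where the liposomes went. Our 0.0625 mg is enough to travel through lymph and blood and remove most Kupffer cells. The omentum seems partly affected too, although that evidence is indirect.

So collect liver, omentum and lavage from both groups on day one, on wounding day and at the end. Day one matters most, since repopulation later conceals the loss. In the liver, count all F4/80-high, CD11b-intermediate cells, and only then ask what fraction carries TIM4. Fresh replacements lack it, so that fraction can remain low after numbers recover. In the omentum, separate cells by CD102 first, because TIM4 is concentrated in the positive subset.

Nobody can assume that these changes affect healing, or that they are harmless. To test our claim, return 100,000–200,000 purified congenic cavity macrophages on day eight and see whether closure recovers. Track them, as some enter the omentum. Until then, we can say only that depleting macrophages in several tissues slows healing.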